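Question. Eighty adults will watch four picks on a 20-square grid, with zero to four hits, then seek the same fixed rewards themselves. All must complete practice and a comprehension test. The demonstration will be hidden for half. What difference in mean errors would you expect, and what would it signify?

Model answer. A group mean combines individuals, so a sharp change in a few can look like a weak change in everybody. Similarly, a whole-cell assay can miss strong inhibition of the signalling protein Rho at one membrane, because it includes Rho everywhere else.

Here the affected compartment is a subset of participants. Expect more errors with hiding, chiefly repeated misses, which invite an overestimate of forgetting. For unknown reasons, hiding can lead a minority to reproduce the entire demonstration despite practising and understanding the task.

Before inferring a memory cost, classify as copiers those who match all four picks on at least half their trials, excluding four-hit demonstrations. Then report the difference with and without them. A gap that mostly vanishes points to that subgroup.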